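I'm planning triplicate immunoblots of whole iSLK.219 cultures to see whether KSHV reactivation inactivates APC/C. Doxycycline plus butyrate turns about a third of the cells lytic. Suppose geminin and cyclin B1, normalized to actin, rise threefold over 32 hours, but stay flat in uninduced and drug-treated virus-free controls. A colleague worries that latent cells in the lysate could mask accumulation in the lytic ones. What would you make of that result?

Your colleague's concern would matter most if the blots were flat. Latent cells dilute a change in the lytic ones, but dilution cannot create a rise. If two thirds of the culture stay at baseline, a threefold increase overall implies roughly sevenfold in the lytic third, although a lysate cannot confirm which cells contribute it.

The treatments do have other effects. Butyrate alters transcription and tends to hold cells in G1, and doxycycline induces RTA, which can itself affect the cell cycle. Assuming your virus-free cells are the parental iSLK line, they experience both, and their flat signal argues against either being sufficient. Viral host shutoff could also lower your actin reference, but actin protein is long-lived, and even losing all of it from a third of the cells would inflate the ratio only about 1.5-fold.

The more relevant issue is that geminin and cyclin B1 normally accumulate in S and G2, when APC/C is switched off. If roughly 40% of the starting cells are in those phases, moving every lytic cell there would raise the whole-culture signal about 1.5-fold at normal amounts per cell. Reaching threefold would need further buildup in each cell or a response in the bystanders. A prolonged G2 arrest could supply that buildup, so it remains a possible route to low APC/C activity.

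I would read the result as virus-dependent accumulation of two APC/C substrates, supporting reduced APC/C activity during reactivation, with the latent cells probably making you underestimate the effect. It would not establish that a viral protein inhibits the complex directly. To pursue that, compare substrate levels and turnover in RFP-positive and RFP-negative cells at matched DNA content.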